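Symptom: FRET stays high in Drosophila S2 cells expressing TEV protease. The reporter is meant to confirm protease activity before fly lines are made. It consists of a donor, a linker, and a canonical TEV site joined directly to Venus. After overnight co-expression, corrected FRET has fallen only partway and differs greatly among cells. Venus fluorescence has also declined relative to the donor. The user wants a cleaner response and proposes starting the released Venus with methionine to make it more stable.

The site has no spacer between it and folded Venus. That probably restricts protease access, so treat the remaining FRET as uncut reporter, even after a night of expression.

Diagnosis: Calculate R = E(with protease)/E(without protease) from corrected single-cell FRET efficiencies. About 1 − R is cleaved. Titrate the protease plasmid. If R keeps dropping and stays scattered, cleavage has not plateaued.

Remedy: Retain glycine immediately after the cut, and insert about ten residues of charged spacer, such as a FLAG epitope, before Venus. This can both bring cleavage near completion and preserve the released acceptor. Avoid the methionine substitution. Purified enzyme tolerates it, but slowing an already slow cellular reaction can leave FRET almost at the control level.

Verification: Compare the old and new reporters at one subsaturating dose, since saturation conceals differences. Look for R near zero, little scatter, and a calibrated donor-to-acceptor ratio near one. This advice rests on limited experience in mammalian cells, so confirm it in S2 cells before making flies.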